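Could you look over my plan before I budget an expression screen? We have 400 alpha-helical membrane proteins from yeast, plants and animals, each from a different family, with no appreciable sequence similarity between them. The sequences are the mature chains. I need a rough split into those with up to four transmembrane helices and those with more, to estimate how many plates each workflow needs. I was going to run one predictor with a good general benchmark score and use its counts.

Your plan is suitable. General scores become misleading when a collection repeats one family, because a single weakness can then spoil hundreds of similar sequences together. That situation calls for testing several predictors by subfamily and building a consensus constrained by experiments. You have one protein per family, so no family's error gets multiplied. Your collection resembles the nonredundant sets used for benchmarking, and the published score is a reasonable rough guide.

Run your chosen predictor on the mature sequences with its recommended settings. Count the predicted helices per protein, sort the proteins into your two bins, and convert the totals to plates. Record the software version and label the counts as predicted.

Expect a minority of counts to be wrong. An error of one helix changes the bin only at the boundary between four and five, so a few spare plates are a sensible allowance. Labs do get differing results from the same tool, so glance at any proteins you already know as you read the output. Then place your order.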